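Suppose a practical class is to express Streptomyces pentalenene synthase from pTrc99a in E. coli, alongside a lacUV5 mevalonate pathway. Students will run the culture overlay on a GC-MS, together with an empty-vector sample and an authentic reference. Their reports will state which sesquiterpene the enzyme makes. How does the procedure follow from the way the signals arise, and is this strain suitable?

A compound's retention time and fragmentation pattern come from its structure, while its peak area depends on how much is present. The procedure follows from that separation.

The pathway supplies farnesyl diphosphate, the synthase converts it, and the overlay collects the product. Making more product enlarges the peak, but leaves its position and ion ratios essentially unchanged within the instrument's working range.

Expression systems therefore matter when the goal is quantity. With a lacUV5 pathway, this synthase produces about a third as much from pTrc99a as from pBbE7a in a T7 polymerase host. These students, though, are reporting identity, and trc makes enough pentalenene for that. Whether T7 helps through extra synthase or extra precursor has no bearing on their answer.

They should find the peak that is absent from the empty-vector sample, subtract the background, and match its retention time and spectrum to the reference under the same instrument settings. Run the class with the pTrc99a strain as planned.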